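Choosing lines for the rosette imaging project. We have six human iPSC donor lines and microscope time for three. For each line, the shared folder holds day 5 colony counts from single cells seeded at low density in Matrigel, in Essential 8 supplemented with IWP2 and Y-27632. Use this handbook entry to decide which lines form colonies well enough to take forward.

1. Reject no line on these counts. Essential 8 lacks albumin, and ROCK inhibition alone leaves sparsely embedded cells dying, so usable lines can look poor.
2. Reseed with 1% (w/v) serum albumin, 10 µM Y-27632 and 2 µM IWP2. Albumin and Y-27632 together protect about as well as 10% CloneR.
3. Run each line in triplicate beside the old recipe and CloneR. Other labs report mixed outcomes, so the gain needs confirming here.
4. Select lines on the new day 5 efficiencies (100 × colonies / cells seeded), which should better reflect their capacity.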